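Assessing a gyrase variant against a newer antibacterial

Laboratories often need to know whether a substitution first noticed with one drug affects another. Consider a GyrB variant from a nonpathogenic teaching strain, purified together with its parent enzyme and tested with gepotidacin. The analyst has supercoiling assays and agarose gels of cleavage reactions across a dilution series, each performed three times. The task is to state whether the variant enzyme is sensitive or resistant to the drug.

The verdict depends on how much DNA the drug breaks as well as the concentration it needs. It is tempting to compare only the midpoints for catalytic inhibition (IC50) and cleavage (CC50). However, CC50 is defined against each enzyme's own maximum, and catalysis can be inhibited with few complexes trapped. A resistant variant may therefore have an unchanged IC50 and a lower CC50.

1. Establish comparable conditions. Match enzyme and DNA concentrations, and test activity without drug, since a damaged preparation also cleaves weakly. Extend each titration until it levels off.

2. Measure the appropriate band. Gepotidacin mainly induces single-stranded breaks, so quantify nicked plasmid. For drugs inducing double-stranded breaks, use linear plasmid. Express the product as a percentage of input DNA, and never rescale curves to their own maxima.

3. Fit cleavage = baseline + A × c^h/(CC50^h + c^h), where c is drug concentration, h is the Hill slope, and A is net maximal cleavage. Give each enzyme its own drug-free baseline. Background can reach 10–15%, enough to make an almost unresponsive enzyme show a respectable band.

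4. Calculate A(variant)/A(wild type), with uncertainty from the replicates. This is the comparison that midpoints omit. If A is small, distrust CC50, whose error may exceed its value.

5. Classify the enzyme. It is sensitive when plateau and potency are both preserved. A markedly lower plateau or higher CC50 supports biochemical resistance. Treat a roughly fivefold or greater plateau loss as a poor response and lesser losses as partial, recognising that no cutoff has been validated. If only normal midpoints are available, report retained potency and leave the classification undetermined until the gels are quantified.

6. Check in otherwise identical cells where possible. Sensitive topoisomerase IV may mask a resistant gyrase.

This approach rests on a few bacterial variants and two drug classes, which makes the cellular check worthwhile. It does not apply to purely catalytic inhibitors.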